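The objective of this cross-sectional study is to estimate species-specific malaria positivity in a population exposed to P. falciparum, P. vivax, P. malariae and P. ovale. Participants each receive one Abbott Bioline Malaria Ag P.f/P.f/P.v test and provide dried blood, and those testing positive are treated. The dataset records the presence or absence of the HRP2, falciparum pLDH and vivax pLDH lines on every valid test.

Results showing falciparum pLDH alone will be classified as malaria of unresolved species. They will contribute to all-malaria positivity, but will receive no falciparum assignment, interim or otherwise, until confirmed. This departs from the line's label because malariae and ovale infections appear to give this very pattern most of the time, so a literal reading would overstate falciparum and conceal both species. Four-species PCR will determine the final assignment. Because the cross-reaction is not consistently reported across laboratories, we will verify it locally by tabulating line patterns for each PCR-identified species.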